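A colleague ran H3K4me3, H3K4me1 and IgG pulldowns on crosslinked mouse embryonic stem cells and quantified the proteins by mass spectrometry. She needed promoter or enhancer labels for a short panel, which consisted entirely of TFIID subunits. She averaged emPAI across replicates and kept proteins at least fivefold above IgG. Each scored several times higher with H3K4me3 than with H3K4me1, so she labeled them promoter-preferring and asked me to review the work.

Her labels can stand. A histone pulldown reports the marks across all the chromatin a protein occupies, so my review asked whether that could mislead for these particular proteins.

It misleads for Polycomb proteins, which spread around repressed or weakly active promoters. Those broad regions carry similarly low H3K4me3 and H3K4me1, so the scores nearly tie, and PRC2 can slip into the enhancer column. Had her panel included Suz12, Ezh2 or any other PRC1 or PRC2 subunit, I would have flagged it by name, however well the replicates agreed.

Her panel contains only TFIID, which is focused at the core promoters of active genes. The neighboring nucleosomes are rich in H3K4me3, so the recovered fragments represent the binding sites well. Her wide margins are what that arrangement should produce.

Taking the higher score is therefore the right procedure, and her averaging and control filter are appropriate. I told her to report the subunits as promoter-preferring, with each H3K4me3/H3K4me1 ratio beside its label, and to go ahead with her figure.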